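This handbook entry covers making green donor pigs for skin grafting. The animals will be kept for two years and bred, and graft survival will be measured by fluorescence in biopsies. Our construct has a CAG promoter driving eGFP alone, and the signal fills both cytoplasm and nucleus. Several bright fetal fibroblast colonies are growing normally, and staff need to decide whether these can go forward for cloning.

Delayed neurodegeneration in green pigs is associated with strongly expressed H2B-eGFP, probably through excess histone fusion. Our construct makes free eGFP, so follow the standard procedure.

1. Keep CAG, because pigs tolerate it driving free GFP. There is no need to lower expression with an ACTB knock-in.
2. Choose bright, uniform colonies with verified integration for nuclear transfer, because grafts must be easy to see.
3. Confirm fluorescence in founder skin, since expression varies with insertion site.
4. Breed with routine veterinary monitoring, as any new cloned line requires.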